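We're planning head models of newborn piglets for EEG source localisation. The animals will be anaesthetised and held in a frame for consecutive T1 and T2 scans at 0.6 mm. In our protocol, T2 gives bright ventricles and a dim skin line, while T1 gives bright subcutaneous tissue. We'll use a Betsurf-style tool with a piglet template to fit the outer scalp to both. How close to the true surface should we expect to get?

Best answer: Most people would ask about movement between the scans, but anaesthesia and a frame should take care of that. What catches my eye is that a source which barely shows your target still gets a vote on its location. When a fit must satisfy both strong and weak evidence, it can end up further from the truth than the strong evidence alone would put it.

Your T2, with its dim skin line, is the weak source. I would suspect a surface that is good on average but locally misplaced, leaving some electrodes at the wrong distance from the brain. I can't give you a size or direction for piglets.

In human newborns, adding T2 to Betsurf can nearly double mean scalp error and more than double the 95th percentile, probably because of its poorer scalp contrast. Plain T1 thresholding does about as well on average as T1-only Betsurf, with much smaller extreme errors. That is a reason to test your pipeline before trusting it.

Make three surfaces per test animal: your joint fit, a T1-only fit, and an automatically thresholded T1 mask filled in all three planes. Trace about a dozen heads by hand, and have a colleague repeat two to show how closely people agree. Measure nearest-boundary distances in both directions, and report each animal's mean, 95th percentile and maximum. Among methods with similar means, pick the one with the smallest tail, and keep T2 only if it demonstrably helps.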